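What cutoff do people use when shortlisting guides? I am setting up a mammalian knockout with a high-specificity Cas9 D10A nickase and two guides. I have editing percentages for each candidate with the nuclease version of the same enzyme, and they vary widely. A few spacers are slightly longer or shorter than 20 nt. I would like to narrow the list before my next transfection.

Do not set a cutoff on either nuclease activity or spacer length. A poor cutter, even an extended or truncated one, can belong to your best nickase pair, possibly because D10A needs only the HNH domain or because a strong partner compensates. Shortlist by geometry, keeping opposite-strand, PAM-out pairs up to roughly 100 bp apart. Test those in triplicate with your actual nickase, giving each guide several partners, and compare (knockout fraction − background) / transfected fraction. Some weak guides will stay weak, but remove one only after all its pairs are clearly outperformed.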